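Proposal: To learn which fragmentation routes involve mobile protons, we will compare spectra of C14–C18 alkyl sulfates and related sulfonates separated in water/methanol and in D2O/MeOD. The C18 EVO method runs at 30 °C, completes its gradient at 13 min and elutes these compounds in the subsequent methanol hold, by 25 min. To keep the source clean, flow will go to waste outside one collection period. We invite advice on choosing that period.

Review: The valve setting is an irreversible decision about when compounds will appear, and you need it to serve in two eluents. For peaks emerging at fixed solvent composition, one eluent's timetable may badly mislead about the other's. Gradients probably obscure such differences, although their origin is unexplained.

A period fitted snugly to the ordinary chromatogram could send the deuterated analytes to waste, leaving you with half of each comparison and a false impression that they fail to ionise.

Plan for an early arrival. With D2O/MeOD, hold-eluting surfactants that have a polar head and long apolar tail can lose up to about 10 min of retention and cluster as sharper peaks around the gradient's finish. Switch flow to the source by 11 min and leave it there beyond 25 min, since some may not shift. Keep MS/MS and peak matching open equally long. Run the shortest and longest homologues in both eluents, and trim the period only when you have located them in each.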